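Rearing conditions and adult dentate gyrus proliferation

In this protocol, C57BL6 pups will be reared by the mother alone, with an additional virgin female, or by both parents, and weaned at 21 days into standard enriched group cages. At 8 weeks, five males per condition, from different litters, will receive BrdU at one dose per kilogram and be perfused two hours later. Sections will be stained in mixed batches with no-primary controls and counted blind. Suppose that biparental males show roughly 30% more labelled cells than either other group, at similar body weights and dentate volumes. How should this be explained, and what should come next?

Let's ask what BrdU counting relies on. It is well established in young adult rodent brain, and assumes comparable delivery to cells in S phase. We have healthy mice of one strain, age and sex, dosed by weight. Could rearing alter uptake enough to mimic 30% more cells? That would need a sizeable, consistent difference in exposure, pushing many nuclei across the detection threshold. At usual doses most S-phase cells label clearly, and similar body weights give us no reason to expect such a difference. Mixed staining batches and similar dentate volumes cover the other obvious measurement biases.

We should also avoid equating labelled cells with new neurons. Two hours captures DNA synthesis, well before survival or fate is decided.

So we read this as biparental rearing increasing dentate proliferation in adult males, measured as cells in S phase. The virgin-female group suggests that simply adding a caregiver is insufficient, though the father could act directly or by changing maternal care. Next we would score parental behaviour, corroborate the count with Ki67, and examine another cohort about four weeks after BrdU, using NeuN co-labelling to see whether the extra cells become surviving neurons. Including females would show whether the effect is sex-specific.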